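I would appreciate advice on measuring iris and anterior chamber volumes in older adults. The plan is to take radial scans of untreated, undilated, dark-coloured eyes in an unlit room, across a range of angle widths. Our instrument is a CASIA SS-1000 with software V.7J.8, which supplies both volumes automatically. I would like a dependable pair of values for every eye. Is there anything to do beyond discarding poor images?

A table copied straight from the instrument would understate iris volume by around 7-10% on average against expert tracing, although its chamber volumes would be only around 1% high. Discarding poor images will not prevent this. Good ones also have the root misdrawn on practically every slice, and the pupil margin on half or so, sometimes more. Nor will a blanket adjustment give dependable individual values, as some eyes lose far more than others.

Set aside time to edit all 128 slices per eye. Above all, lengthen the iris outline until it reaches the ciliary body junction at one end and the pupil margin at the other. Then bring the angle recess off the ciliary body to the angle's apex, and adjust any misplaced line along the rear of the iris or the front of the lens.

If human tracers tend to be liberal at the indistinct root, part of the gap is theirs, so agree on that landmark beforehand and consider having a colleague review the slices. Finish by recomputing both volumes, and use that pair for each eye.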